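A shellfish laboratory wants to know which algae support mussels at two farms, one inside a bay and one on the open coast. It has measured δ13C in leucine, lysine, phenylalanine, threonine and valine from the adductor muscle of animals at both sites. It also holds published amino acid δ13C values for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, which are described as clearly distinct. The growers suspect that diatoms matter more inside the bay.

It is tempting to keep the columns that both tables share and classify the mussels straight away. However, published separation belongs to the exact set of amino acids that produced it, and these mussels lack isoleucine (Ile). The four algal groups separate with all six amino acids, and still do so without lysine. Without Ile, expect diatoms and prasinophytes to overlap. The software will still label every mussel, but its choice between those two will mean little.

Proceed as follows.

1. Try to recover Ile from the original chromatograms or from stored tissue.
2. Prepare two culture tables, one with all six amino acids and one with the five measured in the mussels.
3. Centre each table separately: centred value = δ13C − that sample's mean over the panel. Centre the mussels over the same panel as the cultures used to classify them. Centred values sum to zero, so drop one column before fitting. Unlike a missing measurement, this loses nothing.
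4. Fit a linear discriminant analysis to each table, and predict each culture with that culture left out.
5. Tabulate true against predicted groups and compare the panels pair by pair. Overall accuracy can look respectable while two groups have merged.
6. If diatoms and prasinophytes merge and Ile cannot be obtained, report them as one source. This leaves the growers' question about diatoms open, although individual centred amino acids can still be compared between farms.
7. Check each mussel's distance from the source clusters. Every animal is forced into a known class, even if it relied on something absent from the library, such as cyanobacteria. Read assignments as resemblance rather than diet proportions.

The evidence for this dependence on Ile comes from one culture library, so use step 5 to measure its severity. Other sources may depend on other amino acids.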